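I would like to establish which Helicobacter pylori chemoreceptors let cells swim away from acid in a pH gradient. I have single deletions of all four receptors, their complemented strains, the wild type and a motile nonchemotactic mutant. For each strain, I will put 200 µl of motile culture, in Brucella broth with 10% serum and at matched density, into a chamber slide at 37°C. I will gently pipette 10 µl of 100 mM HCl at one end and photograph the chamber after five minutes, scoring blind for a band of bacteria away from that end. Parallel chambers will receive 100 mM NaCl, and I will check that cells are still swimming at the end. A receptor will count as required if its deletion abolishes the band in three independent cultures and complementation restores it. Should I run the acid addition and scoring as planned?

Your addition amounts to about 5 mM HCl once mixed, but it enters at pH 1, and a drop that size spreads by flow as well as diffusion. Cells near it may be displaced or stopped, and serum protein may precipitate. Any of these could draw a line across the chamber, and NaCl would not mimic the chemical effects. Your nonchemotactic mutant would, though, so a band that it lacks is good evidence of steering.

The bacteria also neutralise acid, because low pH admits urea to their urease and releases ammonia. Could that erase the gradient? Ten percent serum supplies roughly half a millimolar urea at most, some of it already consumed during culture. That would yield about 1 mM ammonia, too little to cancel your addition.

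The harder problem is what a surviving band means. All four receptors feed the same signalling pathway, and acid can change both periplasmic and cytoplasmic conditions, so more than one may detect it. With a large stimulus and five minutes to respond, a mutant that has lost much of its sensitivity could still form a band. Every deletion might then score positive, and you would miss the very receptors you want to identify.

A missing band is also ambiguous. Removing a receptor can alter how often cells reverse, so they may accumulate later or more diffusely while still fleeing acid. Complementation would repair that defect too, and a check for swimming would not reveal it. Your rule could therefore identify a receptor needed for a visible band at five minutes without establishing its role in acid avoidance.

I would change the addition and scoring. Deliver acid from a fine micropipette at low, steady pressure, film from before delivery, and measure how quickly cells clear from around the tip, keeping your existing controls. Include double deletions before declaring any receptor uninvolved. I cannot tell from these facts whether the receptors overlap, but I am confident that one photograph scored yes or no would resolve such overlap poorly.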